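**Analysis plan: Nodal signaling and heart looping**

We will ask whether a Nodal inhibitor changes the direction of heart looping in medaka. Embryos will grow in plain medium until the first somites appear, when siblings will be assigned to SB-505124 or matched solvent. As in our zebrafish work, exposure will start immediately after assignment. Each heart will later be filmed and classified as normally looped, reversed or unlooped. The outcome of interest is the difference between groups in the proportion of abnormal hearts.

Exposure will follow the usual schedule. Borrowing zebrafish timing endangers a medaka clutch when it puts the inhibitor on embryos that have not yet reached the blastula stage, because those embryos can disintegrate. Ours will be forming somites when they first encounter the drug, with both blastula and gastrulation behind them. No additional delay or pilot of cleavage-stage dosing is needed.

We will confirm the stage at assignment and randomize within each clutch. A scorer who does not know the treatments will classify the hearts once looping is clear in the controls. For every clutch and group, we will divide the number of reversed or unlooped hearts by the number scored, then subtract the control proportion from the treated proportion. The mean difference across clutches will be reported with a confidence interval. Deaths and unscorable hearts will be listed by group, as in any drug experiment, so that readers can see what was excluded.

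We will therefore dose immediately after assignment and make the standard comparison between siblings.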